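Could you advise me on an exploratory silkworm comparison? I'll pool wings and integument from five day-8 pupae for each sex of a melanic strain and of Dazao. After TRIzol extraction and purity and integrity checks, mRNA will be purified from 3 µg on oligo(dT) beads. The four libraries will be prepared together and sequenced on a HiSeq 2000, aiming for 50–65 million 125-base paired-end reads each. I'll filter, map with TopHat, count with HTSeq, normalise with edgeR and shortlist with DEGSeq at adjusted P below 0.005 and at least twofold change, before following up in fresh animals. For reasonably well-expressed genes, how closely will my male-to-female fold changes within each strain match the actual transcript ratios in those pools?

They should match closely. As a rough estimate, most well-expressed genes will be within 10–20% of the true ratio in those pools, so a real twofold difference would usually read between about 1.7 and 2.4.

Library preparation and read processing do introduce biases, but to create a false fold change they must treat the same transcript differently in the two samples. Effects of length, GC content and mappability apply almost equally to males and females and largely cancel in the ratio. Comparing within a strain also means that mismatches to the reference genome are mostly shared. Checking integrity and preparing all four libraries together limits differences in degradation and handling, while 3 µg is ample input for a complex library.

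Counting noise will be small at 50–65 million reads. A gene with 1,000 counts in each library has a sampling error of about 4.5% on its ratio, falling to about 1.4% at 10,000 counts. Library preparation adds a little to this, and edgeR normalisation adjusts for depth and composition, expressing changes relative to the bulk of genes. The combined error is far below your twofold threshold.

With one pool per group, the DEGSeq P values describe differences between those pools, and your fresh animals will establish which hold for the sexes generally. The design is well suited to producing that shortlist.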